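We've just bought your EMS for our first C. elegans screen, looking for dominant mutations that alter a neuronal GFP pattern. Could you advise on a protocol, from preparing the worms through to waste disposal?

Use 50 mM EMS for four hours at 20°C, on L2s if you are picking dominants in the F1. EMS lesions can take several divisions to become mutations, so older parents can give mosaic F1s that don't transmit. Avoid adults. The customary late L4 is probably a smaller risk, and is fine for F2 screens.

Hatch bleached eggs of your reporter strain overnight without food, feed for about 16 to 24 hours at 20°C to reach L2, wash in M9, and resuspend in 2 ml.

EMS is a volatile mutagen and suspected carcinogen, so read the safety data sheet and use a fume hood, lab coat, eye protection and double gloves. Dissolve 20 µl in another 2 ml of M9, add the worms, seal, and rotate in secondary containment. Wash four times, collecting the washes as EMS waste.

Grow them on food to L4, put three to five healthy animals on each large plate and transfer daily for two or three days of laying. Score F1s at a fixed stage beside untreated controls, starting with several thousand (two mutagenised genomes each).

Single every candidate, but count one independent line per group of parents. A fully penetrant, viable dominant gives about three quarters affected progeny, although some candidates won't transmit. Dominants are rare, so consider screening F2s too, where dumpies and dead eggs also confirm that mutagenesis worked. Freeze confirmed lines, outcross several times, and check for changes in the transgene itself. An integrated reporter avoids misleading array mosaicism.

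Mix liquid waste with at least an equal volume of 0.1 M NaOH containing 20% w/v sodium thiosulfate, and soak contaminated tips and tubes in that solution. Leave for at least 24 hours in the hood, then dispose through your institution's hazardous waste service.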